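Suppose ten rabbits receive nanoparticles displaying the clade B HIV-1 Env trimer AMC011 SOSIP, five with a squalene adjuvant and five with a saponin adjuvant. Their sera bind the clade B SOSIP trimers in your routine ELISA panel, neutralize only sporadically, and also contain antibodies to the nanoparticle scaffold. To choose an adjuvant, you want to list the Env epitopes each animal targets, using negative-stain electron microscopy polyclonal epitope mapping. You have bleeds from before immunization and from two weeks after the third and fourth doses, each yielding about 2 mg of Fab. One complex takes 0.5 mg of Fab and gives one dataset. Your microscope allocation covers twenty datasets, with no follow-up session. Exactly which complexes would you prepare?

Twenty datasets for ten rabbits allows two each, and pooling would erase the individual lists I need. Each bleed supports about four complexes, so microscope time is the limit. The obvious allocation is AMC011 with both immune bleeds, but I should consider what the second dataset buys.

Scaffold antibodies will not interfere if I use soluble trimer without the scaffold component, because unbound Fab leaves during size exclusion. Sporadic neutralization is also no obstacle, since mapping requires only binding. Preimmune Fab should give bare trimers in naive rabbits and does not merit a dataset. The third-dose bleed could reveal transient specificities, but I expect it mostly to repeat the fourth, and kinetics are not the question.

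The more serious concern is resting everything on one probe. Poorly neutralizing responses often target the base or protomer interfaces, and such Fabs can pull a marginally stable SOSIP apart during a long incubation in excess. Fab-coated protomers are difficult to assign, and ELISA binding would give no warning. I do not know that AMC011 will do this, but if it does, both bleeds would probably fail together, with no session left.

The sera already bind other clade B trimers, so a sturdier one offers a second chance at shared epitopes. It would miss strain-specific responses, which means AMC011 must remain for every animal.

I would prepare two complexes from each rabbit's fourth-dose bleed, using 0.5 mg of Fab apiece, one with soluble AMC011 SOSIP and one with the most stable heterologous clade B panel trimer that all ten sera bind well. That makes twenty, with adjuvants compared within each probe. My one check would be the size exclusion traces, looking for dissociation so that lost trimers are not scored as absent responses. I am fairly confident this beats a second time point, although five rabbits per group will expose only large differences.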